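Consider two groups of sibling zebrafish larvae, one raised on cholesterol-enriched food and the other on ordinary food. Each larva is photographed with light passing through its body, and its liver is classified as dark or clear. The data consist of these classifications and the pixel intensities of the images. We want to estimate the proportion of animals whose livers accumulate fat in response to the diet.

Start with the light. Lipid droplets scatter it away from the camera, so a fatty liver appears dark. Brightness also depends on the lamp, which affects neighboring muscle in the same proportion. We therefore define

R = mean gray value of liver / mean gray value of adjacent muscle.

A smaller R indicates greater opacity.

Next, consider the count. Let p be the proportion of responders and s(t) the chance that a responder looks dark t hours after eating. If other larvae remain clear, the expected dark fraction is

f(t) = p × s(t).

The count estimates p only when s is near one. In freshly fed larvae, s is roughly two thirds, and a day without food raises it only slightly. It approaches one at about two days. Counting more larvae cannot remove this bias, and even doubling the cholesterol leaves many fed larvae clear. The quantity to change is t. Fasting may shift fatty acids into the liver, but that explanation is unproven.

Finally, t cannot grow indefinitely. Prolonged starvation can cause steatosis regardless of diet, breaking our assumption, and no gain beyond 48 hours is established.

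The procedure follows from these points.

1. Feed 4% cholesterol by weight twice daily for about a week from day 5 or 6, giving controls identically prepared food without the supplement.
2. After the last meal, keep both groups in clean, food-free water for 48 hours.
3. Anesthetize and image them with constant illumination, exposure and white balance, then obtain f and R.
4. Check that controls are clear, and verify lipid in a subset with Oil Red O.
5. Report f as the frequency of fasting-associated steatosis, stating t.

The shape of s(t) is known only roughly and may vary by strain. Check it by imaging larvae in individual wells at 0, 24 and 48 hours, and select the time at which the diets differ most.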